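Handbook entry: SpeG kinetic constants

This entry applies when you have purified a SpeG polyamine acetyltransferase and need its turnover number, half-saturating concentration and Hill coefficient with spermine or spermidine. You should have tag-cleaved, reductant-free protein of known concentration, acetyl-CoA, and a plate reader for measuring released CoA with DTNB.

1. Include the test polyamine in every enzyme dilution, using 4 mM for storage and 0.4 mM for the 40× working stock. Polyamine also binds between subunits, which may prime SpeG. Enzyme diluted in plain buffer and added last can appear roughly a thousandfold less efficient, with a sigmoidal spermine curve.
2. Dilute the working stock twentyfold into twice each final polyamine concentration. Count the 10 µM final carryover, because it shifts the lowest points.
3. Pre-incubate 50 µL per well. No duration is established, so extend it until rates level off.
4. Start with 50 µL of 2 mM acetyl-CoA, so that turnover begins with enzyme already primed.
5. Stop within five minutes at 22°C and measure CoA. Aim for about 10% consumption, since primed enzyme depletes substrate quickly.
6. Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), where S is polyamine concentration and K is its half-saturating value. Compare with n = 1 to assess cooperativity.
7. Include an otherwise identical unprimed series and report the addition order, because priming may not account for the entire gain.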